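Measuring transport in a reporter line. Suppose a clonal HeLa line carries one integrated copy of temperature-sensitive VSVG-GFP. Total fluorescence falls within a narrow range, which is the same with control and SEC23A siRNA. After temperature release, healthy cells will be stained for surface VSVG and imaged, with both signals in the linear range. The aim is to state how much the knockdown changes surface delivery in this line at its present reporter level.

Averaging needs care when cells carry very different amounts of cargo. SEC23A knockdown impairs VSVG transport more in strongly expressing HeLa cells than in modestly expressing ones. In a mixed population dominated by modest expressers, the mean therefore understates the defect in the bright cells, and treatments must be compared within expression bins.

Here, however, the cells occupy one narrow range, and both treatments share it. There is no bright subpopulation for the mean to dilute. The whole culture is effectively a single bin, and the question concerns only that level of expression.

The ordinary calculation is therefore appropriate. Subtract background from each channel and divide surface signal by total GFP for every healthy, reporter-positive cell, including cells with no surface staining. Average these ratios for each treatment within each independent repeat, and compare knockdown with control across the repeats.

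The result will not describe cells with much more cargo, or endogenous proteins, but neither was asked for. Report the pooled change as the effect in this line at its measured reporter level.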